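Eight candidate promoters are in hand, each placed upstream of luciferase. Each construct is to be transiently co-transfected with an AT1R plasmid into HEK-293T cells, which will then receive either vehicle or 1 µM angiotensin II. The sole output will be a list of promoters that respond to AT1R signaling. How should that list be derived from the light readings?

Begin with what produces a reading. For a simple saturating response, the signal at ligand concentration c can be written as

S(c) = B + A × c / (EC50 + c),

where B is the unstimulated signal, A is the largest possible increase, and EC50 is the concentration giving half that increase.

Gene delivery can strongly affect the last of these. In the HEK-293T angiotensin II sensor, supplying both AT1R and the reporter transiently gives an EC50 over a hundred times that of a selected pool with the receptor integrated. Anyone judging the sensitivity of a future stable sensor should therefore integrate the receptor and measure the pool before amplifying or rejecting the design.

Here, however, the output is only a list of responsive promoters. Subtracting the baseline gives

S(c) − B = A × c / (EC50 + c).

The fraction is positive whenever ligand is present, and it approaches one as the dose rises well above EC50. A reproducible increase at a high dose thus shows that A is greater than zero, whatever the EC50 may be. That is exactly what this screen asks, and the ordinary procedure follows.

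1. Co-transfect each promoter construct with AT1R in replicate wells, keeping total DNA, medium and timing constant.
2. Prepare matching wells with empty vector in place of AT1R, to check that a response depends on the receptor.
3. Add vehicle or 1 µM angiotensin II, and read all wells after the same interval.
4. Subtract the assay blank, then divide each promoter's mean stimulated signal by its mean vehicle signal.
5. List the promoters with reproducible, receptor-dependent induction.

These ratios do not give an EC50, and the list does not require one. Run the transient screen as planned and accept its positive hits as responsive promoters.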